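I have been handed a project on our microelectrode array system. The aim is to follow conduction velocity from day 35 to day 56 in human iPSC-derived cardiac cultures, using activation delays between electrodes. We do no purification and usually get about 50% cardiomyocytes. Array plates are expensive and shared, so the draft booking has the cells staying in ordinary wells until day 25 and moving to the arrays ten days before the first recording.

Ten days of settling sounds adequate, but the day 25 move bothers me. Electrode delays give a meaningful velocity only if the wave travels through a connected layer. Mixed cultures lifted after roughly day 20 tend to regroup as clusters with poor links. Each cluster could give me a handsome spike while the wave takes detours, and I would read that as slow tissue. Using electrodes instead of a camera does not change the biology.

I will ask for the plates from day 15, with days 12-18 as my acceptable range. Once the wells beat together, I will seed all groups on the same day and leave them on the arrays through day 56. That costs ten more days of plate time and gives 20 days before the first recording.

I will check that activation moves across the grid in order, with one response per stimulus at 60 and 100 bpm. Optical maps of sister sheets and undissociated wells can show what sparse electrodes miss.

Support for the exact deadline is thin, so I will also seed spare wells on days 14, 18 and 24 and compare them on day 35.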